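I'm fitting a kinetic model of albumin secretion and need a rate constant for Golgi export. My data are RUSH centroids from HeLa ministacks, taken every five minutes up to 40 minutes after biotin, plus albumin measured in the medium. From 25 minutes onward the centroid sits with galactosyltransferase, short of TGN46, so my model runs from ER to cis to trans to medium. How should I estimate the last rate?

Keep a trans-Golgi network (TGN) compartment in the model, and postpone fitting until you know how much albumin it holds. A first-order export constant is secretion flux divided by the amount in the donor pool, and your centroid cannot identify that pool. Fresh cis arrivals and cargo accumulating in the TGN can average to the galactosyltransferase position, so you could assign the wrong rate to the wrong compartment.

Continue sampling to an hour or beyond, until the ER has drained but Golgi signal remains, and watch for a shift towards TGN46. At a plateau time, obtain compartment fractions by immunogold electron microscopy of more than 15 stacks. Then add a furin site to the reporter and blot cells and medium. Mainly uncut protein inside and only cut protein outside favours a TGN route, though post-Golgi cleavage is possible.

If these agree, fit export from the TGN pool, predicting each centroid as Σfᵢxᵢ, the sum of compartment fractions times positions. Results elsewhere have been inconsistent, so confirm the route for your construct before quoting a rate.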